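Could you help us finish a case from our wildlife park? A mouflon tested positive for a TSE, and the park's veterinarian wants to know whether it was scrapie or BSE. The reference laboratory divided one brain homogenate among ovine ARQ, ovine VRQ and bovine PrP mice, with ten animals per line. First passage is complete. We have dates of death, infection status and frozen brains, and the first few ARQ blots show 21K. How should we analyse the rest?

Base the answer on how well the isolate transmitted to each line, supported by blots from individual mice. Those early 21K bands are insufficient, because some recipients produce 21K even from authentic BSE.

First, obtain BSE and scrapie reference results for the exact lines used. One ARQ line may give uniform 19K with BSE while another, carrying the same sequence, gives a mixture of outcomes.

Second, finish typing all positive brains without pooling, and record how many are 19K, 21K or mixed. A single 19K brain leaves BSE on the table. It does not prove BSE, because scrapie commonly shifts to 19K, particularly in bovine PrP mice.

Third, discard negative animals lost before day 100 and find the proportion positive in each line. Multiply it by the score below to get transmission efficiency.

| Mean survival of positives, in days | Score |
|---|---|
| Under 200 | 1.00 |
| 200–299 | 0.83 |
| 300–399 | 0.67 |
| 400–499 | 0.50 |
| 500–599 | 0.33 |
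| 600 or more | 0.17 |

Fourth, put the three values side by side. Treat the isolate as BSE-like if the VRQ value is smaller than each of the other two. Give this comparison more weight than a handful of scrapie-sized bands.

Fifth, test that interpretation against the bovine PrP brains. BSE should be largely diglycosylated, while 19K arising from scrapie should be considerably less glycosylated. If wild-type RIII mice were included, 19K there favours BSE and 21K favours scrapie.

Finally, tell the veterinarian that BSE is excluded only if both kinds of evidence indicate scrapie. Contradictory findings, or little transmission anywhere, leave the case unresolved.

Applying this to mouflon extends a small body of goat evidence, so say that in the report and confirm that the references show the expected contrast. Weak inoculum can mislead the comparison, and its performance with both agents present is unknown.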